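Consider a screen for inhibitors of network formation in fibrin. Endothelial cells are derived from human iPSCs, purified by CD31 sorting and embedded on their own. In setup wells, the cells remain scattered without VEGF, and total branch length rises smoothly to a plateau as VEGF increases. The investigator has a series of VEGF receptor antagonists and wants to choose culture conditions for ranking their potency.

Fix VEGF at a concentration on the rising part of the measured curve, at roughly 50–80% of the maximal response. This provides enough network to measure while leaving it responsive to receptor blockade. Run a dilution series of each antagonist at that concentration, with vehicle and no-VEGF controls on every plate. Calculate percent inhibition as 100 × (vehicle − treated)/(vehicle − no-VEGF), fit the curves and compare IC50 values across independent cell preparations. Check viability to help recognize general toxicity.

A single medium can mislead when stem cell spheroids generate endothelial and mural cells together and build networks without added growth factors. In those cultures, VEGF and FGF2 mainly shift growth from internal assembly toward outward sprouting. Compounds can affect the two conditions very differently, so they must be screened with and without the factors.

Here, the purified cells build nothing without VEGF. There is no unsupplemented network for an antagonist to inhibit, and repeating the series without VEGF would add nothing to the ranking. The usual single-medium assay is appropriate.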